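When a hydroxylamine quench costs you the protein signal

In direct-to-biology screens, some proteins lose their intact-protein mass spectrometry (MS) signal when the crude library is quenched with hydroxylamine to remove leftover activated ester. Assuming that a quench tolerated by one target will suit its relatives is unsafe. Among recombinant OTU deubiquitinases, OTUD7B and ZRANB1 lose MS signal with quenched chloroacetamide libraries, while OTUD4, OTUD5 and OTUD7A do not, an observation from screening experience rather than a controlled comparison.

Screen sensitive proteins unquenched, a workable approach that can find real inhibitors. Mix 20 µL of 10 mM amine in DMSO with 20 µL of DMSO containing N-(chloroacetoxy)succinimide (2 equivalents) and diisopropylethylamine (3 equivalents). Include DMSO-only and reagent-only wells, and check conversion by LC-MS after 1 hour. As starting conditions, incubate 50 µM library with 0.5 µM protein in 25 mM HEPES pH 7.5 and 50 mM NaCl for 24 hours at 4 °C, then run intact-protein LC-MS.

Leftover ester can acylate protein amines and may inflate apparent labelling, so avoid comparing labelling between quenched and unquenched screens. Reject compounds that label more than once, keep those that beat their parent fragments on the same protein, and confirm them as purified compounds.

The quench may destabilise sensitive proteins, or it may interfere with their detection. Omitting it works in either case.

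For a new protein, or if signal stays poor, compare absolute protein signal with DMSO, a quenched reagent blank and an unquenched reagent blank in one run. Keep the quench if it preserves the signal seen with DMSO, omit it if only the unquenched blank does, and purify the products if neither does.

The loss applies to OTUD7B residues 129–438 and ZRANB1 residues 343–692 under the conditions above, with a nominal 100 µM hydroxylamine quench. Other constructs, protein families, buffers and quench conditions are untested, so treat their tolerance as unknown. Work with purified compounds involves no quench and is unaffected.

By default, decide on the quench protein by protein, and screen sensitive targets unquenched, with reagent-only controls, rejection of multiple labelling and confirmation using purified compounds.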